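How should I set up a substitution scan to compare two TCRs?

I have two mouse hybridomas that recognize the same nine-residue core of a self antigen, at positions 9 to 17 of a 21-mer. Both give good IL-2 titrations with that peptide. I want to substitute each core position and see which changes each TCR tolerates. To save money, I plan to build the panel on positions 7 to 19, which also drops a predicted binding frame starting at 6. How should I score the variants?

Best answer: Score each variant by its EC50 and maximum relative to the unsubstituted peptide, but first reconsider that starting peptide. I would build the panel on 5 to 19.

Your proposed start is P-2, two residues before the core. It retains the conserved backbone contacts, but native residues at P-3 and P-4 can add severalfold to potency. If you lose that, moderately weakened variants may fall out of your measurable range and look like essential contacts, especially with the less sensitive hybridoma.

1. Set the start at P1 minus four, which is position 5. Keep 5 to 8 native, since glycine spacers only partly replace them.
2. Retain position 6 for now. Neither a prediction nor a slow dissociation rate proves competition, and cutting away that anchor also cuts your own flank. Remove it if testing shows a benefit or your interpretation requires a single register.
3. Order a pilot set starting at 1, 5, 6 and 7, all ending at 19 with the same terminal chemistry. Add 5 to 19 with glycines at 5 and 6 to distinguish length from side-chain effects. Keep the core native, because stronger anchors can impair recognition.
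4. Titrate these together with the 21-mer on both hybridomas. Fit IL-2 = baseline + (maximum − baseline) × dose / (EC50 + dose).
5. Choose the shortest peptide that preserves both EC50 and maximum for both lines across repeated experiments. If disrupting the other frame improves activity, suspect real competition.
6. Build the scan on that peptide. For each hybridoma, report variant EC50 divided by reference EC50, along with the relative maximum. Give a bound where a curve is too weak to fit, and remember that a substitution can affect MHC binding as well as TCR contact.

The evidence for P-4 is narrow, mainly one epitope on one allele, with P-3 and P-4 not separated. Your pilot may justify the cheaper panel after all.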